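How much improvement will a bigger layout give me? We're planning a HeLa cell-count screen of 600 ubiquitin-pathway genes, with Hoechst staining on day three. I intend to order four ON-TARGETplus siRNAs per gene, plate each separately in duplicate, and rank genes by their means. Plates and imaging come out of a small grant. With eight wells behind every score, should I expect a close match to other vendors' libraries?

Best answer: Count the distinct reagents behind each score, as well as the wells. You have four, and you'll discard their individual results. Whenever a probe has reproducible effects unrelated to its target, reading it again reduces only the random noise. Using several probes tempers those effects, but they may not need separate measurements to do so.

With siRNAs, sequence-specific bias is the main error. Expect your duplicates to correlate fairly well, and agreement with another library to be weak, quite possibly below 0.4. Your 4,800 wells would look more conclusive than they are.

You may get an equally reproducible ranking from 1,200. A pool of four can match or exceed the average of the same four run singly, probably because each sequence's off-target activity is diluted while all attack one transcript. The evidence is narrow and some groups get better results from singles, so pilot both on a subset with the same replication. Correlate each with an average of another vendor's siRNAs, bootstrap the difference over genes, and stay with pools unless they clearly lose.

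Use 5 nM of each siRNA, run two independent replicates, and average the plate-normalized scores. Then spend what you've saved on different sequences, working down from the top of the list.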